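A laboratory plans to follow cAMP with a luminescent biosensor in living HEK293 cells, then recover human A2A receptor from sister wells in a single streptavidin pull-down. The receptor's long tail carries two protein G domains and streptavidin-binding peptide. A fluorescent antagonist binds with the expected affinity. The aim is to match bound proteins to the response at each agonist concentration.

A quick fit would probably put the receptor's normal EC50 about twentyfold too high. Light reports cAMP, cAMP requires Gs, and Gs must reach the cytoplasmic face, where this cassette probably hinders it despite the tail's length. Antagonist binding needs no coupling, so it stays normal. It follows that the cassette belongs across the membrane, on the short N-terminus, which tolerates it although it lacks a signal peptide. Move it there, record full agonist curves at matched expression, and require EC50(tagged)/EC50(untagged) near one with similar maxima.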